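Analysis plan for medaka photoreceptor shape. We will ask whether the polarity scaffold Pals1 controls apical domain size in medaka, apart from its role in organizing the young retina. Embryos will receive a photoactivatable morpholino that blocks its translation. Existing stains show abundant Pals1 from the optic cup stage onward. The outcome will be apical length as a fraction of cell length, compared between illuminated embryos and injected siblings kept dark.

Pals1 is already abundant before differentiation, and it will keep working after translation stops. Illuminating a few hours ahead could therefore produce a false negative. We will initially illuminate about 22 hours before medaka photoreceptors start differentiating, even though that overlaps retinal organization. Because this lead is a tentative value borrowed from zebrafish, we will pilot leads of 28, 22, 16 and 10 hours, extending them if protein persists. The primary comparison will use the shortest lead giving a robust phenotype with intact layers. A null result will count only if staining confirms depletion at differentiation onset.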